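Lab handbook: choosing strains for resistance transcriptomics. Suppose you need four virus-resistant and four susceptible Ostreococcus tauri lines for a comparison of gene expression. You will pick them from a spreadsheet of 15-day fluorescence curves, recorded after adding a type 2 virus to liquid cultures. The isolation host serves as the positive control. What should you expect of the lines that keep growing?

These curves arise from one dose in one format. Weakly susceptible lines can survive there yet clear in soft agarose, so liquid can miss up to about half of their plate positives. The reason is unknown.

1. Spot the same lysate on every candidate in 0.15% agarose, because agreement on the isolation host cannot vouch for the others.
2. Score clearing at 7 days and record each assay separately with its dose, since neither automatically overrules the other.
3. Choose your resistant group from lines negative in both, so that plate-positive lines do not blur the comparison.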